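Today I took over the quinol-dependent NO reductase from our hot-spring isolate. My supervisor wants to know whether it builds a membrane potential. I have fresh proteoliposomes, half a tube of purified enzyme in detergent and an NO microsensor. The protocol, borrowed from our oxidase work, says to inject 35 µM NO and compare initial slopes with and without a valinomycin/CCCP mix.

This protocol assumes that the mix only removes gradients. Yet valinomycin can also inhibit a quinol-dependent reductase, enough that a true doubling might read about 1.4. I cannot tell whether that carries over to our protein, so the half tube gets used first.

With no sealed membrane present, I will measure f, the treated rate over the solvent rate, for each ionophore and the mix. Doses and donor will match the vesicle assay. Provided 10 µM CCCP gives f close to 1, it will be my sole uncoupler, on liposomes that have never met valinomycin.

Initial slopes worry me as well. At 35 µM, NO itself may hold back the uncoupled sample while hardly affecting the coupled one. I will let separate traces run to zero, find the activity peak, likely at 5–10 µM, and calculate uncoupled over coupled at that shared concentration.

If I get about 2, I will check a second donor and a non-electrogenic cytochrome c-dependent reductase before claiming electrogenicity. If I get 1, turnover could still be limited by a gradient-insensitive step, so I would measure the potential directly.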